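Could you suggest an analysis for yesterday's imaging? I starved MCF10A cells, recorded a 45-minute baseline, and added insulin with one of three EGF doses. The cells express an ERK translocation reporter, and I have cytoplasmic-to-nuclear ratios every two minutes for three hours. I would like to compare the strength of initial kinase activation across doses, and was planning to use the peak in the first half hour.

Your early peak is a suitable measure. First-hour readings mislead when a FOXO1-based reporter is used to infer Akt activity after starved cells receive EGF and insulin, because some initial export is independent of Akt. Your reporter measures ERK and does not share that delay in specificity.

For each cell, subtract the median baseline ratio from the maximum reached within 30 minutes. Take the median of those amplitudes in each well, then compare doses across replicate wells. Keep the early frames, since they contain the response you want.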